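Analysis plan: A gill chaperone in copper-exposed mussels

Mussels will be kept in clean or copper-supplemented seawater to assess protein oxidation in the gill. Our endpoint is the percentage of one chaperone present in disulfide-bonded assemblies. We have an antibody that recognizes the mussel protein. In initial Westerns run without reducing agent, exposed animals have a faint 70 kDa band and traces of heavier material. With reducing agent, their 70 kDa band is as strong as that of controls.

Rationale. Traces of heavy material do not explain a large loss at 70 kDa. Much of the chaperone may still run there in an oxidized form that the antibody cannot bind. Scoring the lost signal as assemblies, or taking the heavy material as a share of the lane, would then inflate the endpoint. A reduced homogenate cannot resolve this because it retains no record of original size. We will therefore use diagonal electrophoresis, which sorts the forms by size before restoring detection.

Procedure. Gill pieces will be immersed in 100 mM N-ethylmaleimide for five minutes ahead of homogenization. Samples from both groups will be mixed with size markers and run slowly, unreduced, in twin lanes. One twin will go straight to blotting. The other will be sliced out and treated with DTT, using 500 mm-free fresh stock diluted to 500 mM, at 65 °C for 15 minutes as the starting condition. Before processing all animals, we will establish the concentration at which recovery stops improving, because weak reduction could leave monomer unseen. Each strip will be mounted horizontally on a second gel, topped with reducing buffer, run and probed.

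Calculation. The markers define the diagonal. D is the 70 kDa spot lying on it, and C is the sum of 70 kDa spots arising from heavier positions. The endpoint is 100 × C/(C + D), using only unsaturated signals brought to one exposure scale. Subtracting it from the percentage monomer loss on the direct blot gives a rough percentage of hidden monomer, if control chaperone is wholly monomeric and detectable.

Checks. Reduced homogenates must show similar chaperone totals between groups. A known disulfide dimer must land beneath the diagonal. Blocked and unblocked samples will be compared after reduction to detect antibody interference by N-ethylmaleimide.

Limits. Very large assemblies may be undercounted, so percentages are approximate. The case for masking is qualitative and concerns one unrelated protein. A strong D where the direct blot was faint would support it in mussels. Animals lacking a usable second gel will be described by band pattern only.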